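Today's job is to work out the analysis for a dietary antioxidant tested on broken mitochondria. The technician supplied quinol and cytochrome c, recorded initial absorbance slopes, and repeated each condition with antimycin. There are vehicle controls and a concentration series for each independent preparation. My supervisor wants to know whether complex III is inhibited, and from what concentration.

A quick percent-activity curve could report an inhibited enzyme when all that changed was the blank. Subtraction assumes equal background in the working and blocked reactions, and an antioxidant that reacts with the substrates can violate that even at identical concentrations.

I will keep three numbers per condition: total T, antimycin-resistant B and S = T − B. For each, I will subtract that preparation's vehicle value and put a confidence interval on the change across preparations. All three rates belong in the main figure, in absolute units.

What matters most is which component shifts. T going down with B level favors inhibition, whereas B going up with T level suggests interference. Both could happen together, and I cannot call T level if its interval is wide.

Should B increase, I will request mitochondria-free runs of the compound with cytochrome c, with quinol and with both. Negative runs would still allow a bypass that needs mitochondrial material. I also want oxygen consumption, since side chemistry could mask real inhibition. Evidence on the size and onset of this effect is thin, so our own concentration series must supply the threshold.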